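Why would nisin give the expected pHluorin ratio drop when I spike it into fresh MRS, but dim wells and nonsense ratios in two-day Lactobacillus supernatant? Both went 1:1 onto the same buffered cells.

My best bet is that lactic acid is overwhelming your buffer. Fresh MRS is around pH 6, whereas a two-day Lactobacillus culture is often near pH 4, with well over 100 mM lactic acid. That can dim pHluorin and erase both excitation peaks, probably by acidifying the cells, so the ratio can mislead in either direction.

Mix supernatant and assay buffer 1:1 and measure the pH, then read that mixture without cells alongside the fresh MRS equivalent.

- Adjust the supernatant to your assay pH with concentrated NaOH and spike again, since even 200 mM MES at pH 6.2 may not cope at 1:1. A restored signal and nisin response confirm the cause. Avoid overshooting, as nisin is unstable in alkali.
- If the pH is fine but the blanks differ, the spent medium may be absorbing light or adding fluorescence, especially near 400 nm. Subtract each sample's own blank in each channel, and dilute fourfold to reduce absorption.
- If brightness returns but the ratio is already low without nisin, suspect the strain's own bacteriocin, as lactate does little harm near pH 6. Fresh MRS with matched lactate and pH will help check that.

Add a 440 nm excitation reading, and trust even a normal-looking ratio only if that reading is below the mean of those at 400 and 480 nm, confirming the trough between the peaks. For dim or borderline wells, compare a full excitation scan with your controls.

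If it stays messy, expose the cells to neutralized supernatant, spin them down and read them in clean assay buffer. Try an overnight harvest too, since bacteriocin activity often peaks well before two days.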